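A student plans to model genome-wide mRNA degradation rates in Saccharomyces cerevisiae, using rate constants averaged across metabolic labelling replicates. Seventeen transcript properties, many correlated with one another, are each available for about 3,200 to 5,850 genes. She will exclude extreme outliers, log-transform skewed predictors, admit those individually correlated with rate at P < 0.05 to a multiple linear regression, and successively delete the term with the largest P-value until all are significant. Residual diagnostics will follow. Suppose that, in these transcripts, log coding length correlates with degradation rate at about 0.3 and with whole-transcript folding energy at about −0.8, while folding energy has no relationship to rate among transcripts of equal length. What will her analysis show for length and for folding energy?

The measurement steps can themselves favour length. A uracil analogue gives longer transcripts more labelled sites, biotinylation and bead capture can then recover them more efficiently, and averaging replicates preserves that bias. This could affect the biological meaning of the length association, but any contribution is already included in the stated 0.3.

The main analytical concern is that selection might keep the wrong member of a correlated pair. Folding energy inherits a correlation with rate of about −0.8 × 0.3, or −0.24, so both easily pass the screen. Their overlap inflates coefficient variance only about 2.8-fold. With both fitted, length retains a partial correlation near 0.19, giving a t-statistic of roughly 10 with 3,200 genes, while folding energy's is centred on zero. Missing values would have to shrink the sample to a few hundred, or other predictors nearly duplicate length, for deletion order to threaten this. Trimming a few outliers is unlikely to do so.

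Both will therefore be highly significant individually, length positively and folding energy negatively. Length should remain in the final model with a positive coefficient, and folding energy should drop out, apart from a roughly one-in-twenty chance of retention. That correctly identifies folding energy as a proxy for length.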